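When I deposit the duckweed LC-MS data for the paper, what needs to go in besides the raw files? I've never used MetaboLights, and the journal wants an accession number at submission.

You need study metadata, sample and assay tables, and a table of the metabolites you measured. The MetaboLights online editor provides templates and builds the required ISA-Tab files. Start now, because the study must pass validation before you have an accession to cite, and the temporary identifier you get at the outset won't do.

Have these ready:

1. The study description needs a title, abstract, contacts, keywords, experimental factors and the manuscript's provisional details.

2. The protocols cover sample collection, extraction, chromatography, mass spectrometry, data transformation and metabolite identification. Most can come from your methods. Include medium, light, temperature, harvest time and how the fronds were rinsed and quenched.

3. The sample table has one row per sample, giving species, organism part and treatment. Add the duckweed clone number and whether cultures were axenic, and include blanks, pooled QCs and standards.

4. The assay table links each sample to its files and records instrument, column, polarity and scan range. Use a separate assay for each method and polarity, and add batch and injection order.

5. The metabolite assignment file lists compounds, m/z, retention times and abundance per sample, with ChEBI identifiers where possible. State the units and normalisation, and distinguish identities confirmed with standards from putative ones.

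I'd also include mzML copies, made with ProteoWizard's msconvert, so people can read the data without vendor software. Upload large sets by FTP or Aspera, and if your raw data are folders, zip each one individually.

Mismatched names are a common cause of failed validation, so settle file and sample names first, avoid spaces and special characters, and keep them identical across tables. A public plant LC-MS study makes a handy worked example.

Set the release date beyond your expected publication date, and give the journal the private reviewer link along with the accession. If time runs short, ask the editor whether the number can follow during review.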